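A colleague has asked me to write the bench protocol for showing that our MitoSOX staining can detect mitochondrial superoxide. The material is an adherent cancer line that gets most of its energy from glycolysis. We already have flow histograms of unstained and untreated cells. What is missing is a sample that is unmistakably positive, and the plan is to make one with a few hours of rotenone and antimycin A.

My first instinct is to pipette the drugs into the growth medium, but that could leave the histogram near baseline even at high doses. Glucose can hide the response, probably by sustaining ATP and the NADPH used in antioxidant defense. I expect a strong signal when inhibition and glucose withdrawal coincide, and little from either separately. I'll build the protocol around the medium change.

1. I'll keep the cells in their normal medium until treatment.
2. I'll make glucose-free DMEM with the usual glutamine and cystine. I'll use dialyzed serum, because ordinary serum at 10% brings back about 0.5 mM glucose.
3. To this I'll add 0.5 µM rotenone and 100 µM antimycin A. Parallel wells will get 1–10 µM antimycin so that I can adopt the lowest dose that works.
4. I'll aspirate the old medium, rinse twice with warm PBS, and apply the mixture for 4–6 hours.
5. I'll load 5 µM MitoSOX for 30 minutes in a glucose-free solution, which rules out standard HBSS. If the staining isn't mitochondrial, I'll use less dye.
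6. I'll include a spectrally compatible viability stain, wash, and promptly record the median fluorescence of live cells.

The support for this is limited and labs disagree, so the first run needs four arms: vehicle with glucose, drugs with glucose, vehicle without it, and drugs without it. Those will tell me whether our line needs the switch and how large its shift is. Then I'll keep the shortest exposure that separates clearly.

I also need to watch survival. Cells with abundant SLC7A11 can die of disulfidptosis within this window, in which case I'll harvest sooner. Dying cells are no proof of superoxide. If we need to establish specificity, I'll overexpress SOD2, which should remove most of the induced signal even if the starved cells still die.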